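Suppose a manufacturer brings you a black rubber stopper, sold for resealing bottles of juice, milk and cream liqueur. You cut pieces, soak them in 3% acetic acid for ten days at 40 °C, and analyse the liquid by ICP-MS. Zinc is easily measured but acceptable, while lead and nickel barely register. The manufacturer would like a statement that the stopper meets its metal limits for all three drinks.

You can't sign that yet. We all learn that acid dissolves metals, but some elastomers give up far more lead or nickel to 50% ethanol, the usual stand-in for dairy foods. For lead, the gap can exceed a hundredfold, so even a comfortable pass can become a failure. Perhaps ethanol draws out metals held in organic additives, though that is unproven.

So put fresh replicate pieces into each of the two liquids, in polypropylene tubes, allowing 2 mL per square centimetre, cut edges included. Give them ten days at 40 °C, with blanks for both. Don't stop early, because lead may be invisible on day one. Add ruthenium as an internal standard, dilute tenfold with 3.5% nitric acid, sonicate off the ethanol at 70 °C for 90 minutes, restore the volume and measure.

Now, element by element, compare the higher result with the limit. Why keep the acid? It usually extracts more zinc and aluminium, and sometimes more lead too.

How faithfully ethanol mimics milk is unsettled, so confirm a costly failure in milk itself.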